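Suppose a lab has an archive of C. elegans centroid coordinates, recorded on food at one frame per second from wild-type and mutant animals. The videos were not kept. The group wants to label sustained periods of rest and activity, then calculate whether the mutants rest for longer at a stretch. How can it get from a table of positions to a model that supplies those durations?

A worm's state persists across frames and is seen only through its movement, which suggests a hidden Markov model.

Positions first give successive velocities v₁ and v₂. Direction changes are almost entirely reversals, so set r = 1 when v₁·v₂ < 0. Take acceleration as (v₂−v₁)/Δt and travel direction from v₁+v₂, swapping sum and difference at reversals. Form x from speed, acceleration magnitude and sideways acceleration, each transformed by asinh(value/scale), with scales near 1 µm/s and 1 µm/s².

Next, give each state a mean μ, covariance C and reversal probability p, and define q = (x−μ)ᵀC⁻¹(x−μ). Sideways acceleration has zero mean and no correlation with the other features. With shared C, one frame's x favors state A over B by a Gaussian log-likelihood ratio of (q_B−q_A)/2. That is unbounded, so a sufficiently extreme frame can outweigh any fixed switching penalty. Student's t with three degrees of freedom gives

P(x,r) ∝ pʳ(1−p)¹⁻ʳ |C|^(−1/2) (1+q)^(−3).

The corresponding ratio is 3 ln[(1+q_B)/(1+q_A)], which is bounded.

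At the bench, Gaussians give states lasting only seconds on such tracks, which would ruin the rest durations. Whether extreme frames are responsible has not been shown. The t procedure gives bouts of a minute or two and is fitted as follows.

1. Fix the switching probability near Δt/τ, with τ = 86,400 s acting as a penalty.
2. Fit one state, then add states, up to three, by copying the fastest with slightly higher mean speed.
3. After each split, iterate forward-backward, updating p, μ and C with transitions fixed and C pooled.
4. After convergence, relax both constraints for one pass.
5. Keep the fit with the highest excess entropy, meaning the entropy of overall occupancy minus the mean per-frame state entropy.

With no video for checking switches, use t. Assign each frame its most probable state, define rest as the slowest state, and compare its run lengths between genotypes.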